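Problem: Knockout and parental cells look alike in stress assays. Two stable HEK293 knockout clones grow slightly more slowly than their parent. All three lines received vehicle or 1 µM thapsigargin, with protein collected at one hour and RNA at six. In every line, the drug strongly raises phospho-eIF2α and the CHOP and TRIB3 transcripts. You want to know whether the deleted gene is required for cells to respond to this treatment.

Likely explanation: The gene is not required for this response, and your assays are working.

Similar marker levels can mislead when the question is whether an untreated knockout lives with mild, chronic activation of the integrated stress response (ISR). Adaptation may then leave blots and transcripts looking normal, and you would need an internally normalized ATF4 translation reporter, with ISRIB reversal and genetic rescue. Your question, however, concerns the first hours after a high dose of thapsigargin. That response is strong and acute, and you can already see it in every line. Blots and target transcripts are suitable, so finish the usual analysis.

1. Confirm that the deleted protein is absent from both clones at the passage you tested.
2. Check that the bands are unsaturated and within the linear range, using a dilution series of treated lysate. This matters most, because saturation can make unequal responses look equal.
3. Divide phospho-eIF2α by total eIF2α for each sample. Then divide each treated value by the vehicle value for the same line, keeping both values available for inspection.
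4. For each transcript, subtract the Ct of a stable reference gene to obtain ΔCt. Subtract vehicle ΔCt from treated ΔCt, and calculate induction as 2^(−ΔΔCt), provided that amplification efficiencies are near 100%.
5. Repeat on separate days, and compare log fold inductions between each clone and the parent. Give confidence intervals, so readers can see how large a partial defect remains possible.

If strong induction repeats in both clones, report that the gene is dispensable for mounting the acute response at this dose and these times. You do not need to build reporter lines to support that conclusion.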